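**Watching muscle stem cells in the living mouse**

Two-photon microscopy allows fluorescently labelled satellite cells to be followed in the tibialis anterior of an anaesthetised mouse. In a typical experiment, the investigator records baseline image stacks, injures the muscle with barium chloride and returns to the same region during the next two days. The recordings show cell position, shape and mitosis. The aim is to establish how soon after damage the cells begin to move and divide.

Early recordings describe only the cells that survive the injury, and the injected volume affects both their number and their timing. A 50 µL injection is attractive because it makes damage likely in every field. However, it removes most satellite cells within 18 hours and delays division in the rest. The microscope then faithfully records a sparse, slow population. Normal repair weeks later does not validate those timings, since proliferation catches up by about the fourth day.

Use 10 µL of 1.2% barium chloride in every injured group. Provide anaesthesia and analgesia, load a microsyringe fitted with a 30-gauge needle, and advance it along the muscle beneath the region to be imaged. By convention, the solution is released over roughly ten seconds during withdrawal, with a pause before exit.

Next, run a pilot with uninjured controls and observations at 18 and 48 hours. Calculate the remaining fraction as labelled cells in injured tissue divided by labelled cells in an equivalent uninjured region. Even this smaller injection costs half the cells or somewhat more. Verify the loss by Pax7 staining, because swelling and movement can also take cells out of view, and review delivery if much less than a third remains.

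Examine sections from several levels to confirm that the imaged region was damaged. Cells in spared patches dilute the responding population, and the first remedy is better needle placement.

Finally, calculate the fields required as the number of cell tracks wanted divided by a conservative count of survivors per field. Score division when one cell visibly becomes two, and report the numbers present, lost and still undivided alongside the timings.

Support for this volume comes from limited work in young adult mice. It is a starting point whose survival and coverage should be confirmed in each imaging preparation.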